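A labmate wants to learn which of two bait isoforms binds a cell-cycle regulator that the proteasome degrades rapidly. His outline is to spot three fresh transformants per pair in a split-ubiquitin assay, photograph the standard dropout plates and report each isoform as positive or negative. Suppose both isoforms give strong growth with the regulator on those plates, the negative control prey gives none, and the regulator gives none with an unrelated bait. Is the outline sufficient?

Yes, he can proceed as written. A short-lived partner becomes a concern when a pair scores negative, since a growth assay can miss an interaction if the proteasome clears one of the proteins quickly. Tco89 with Rts3 is such a pair: it gives no signal on ordinary plates but gives one on plates containing MG-132, DMSO and SDS, probably because the prey is stabilized.

Here, both isoforms already give strong growth on ordinary plates, while the controls stay blank. However quickly the regulator turns over, enough is present to drive the reporter. There is no negative to rescue, and inhibitor plates would add drug effects and further controls without changing either score.

He should spot the independent transformants at matched densities, confirm even growth on the growth-control agar, and keep the positive and negative controls on the same selective plate as the test pairs. He should then photograph everything at the same time and report both isoforms as positive in the two-hybrid assay, using his standard medium.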